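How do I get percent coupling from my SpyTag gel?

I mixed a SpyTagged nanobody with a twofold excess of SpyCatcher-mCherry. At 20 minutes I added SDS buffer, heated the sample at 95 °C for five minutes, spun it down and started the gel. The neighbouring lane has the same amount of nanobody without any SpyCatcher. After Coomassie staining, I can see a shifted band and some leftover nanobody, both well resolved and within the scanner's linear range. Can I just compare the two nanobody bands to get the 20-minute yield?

Best answer: A band shift counts all the conjugate formed before electrophoresis separates the partners. That matters when boiled samples are stored with both unreacted partners present, because coupling can apparently continue in SDS buffer and inflate the yield. Your sample went from the heat block straight onto the gel, so it had no such storage period.

So yes, compare the bands as you propose. Subtract background and calculate 1 − U/U0, where U is the leftover nanobody's intensity and U0 is the nanobody-only lane's intensity. Multiply by 100 and report that as percent coupling at 20 minutes.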